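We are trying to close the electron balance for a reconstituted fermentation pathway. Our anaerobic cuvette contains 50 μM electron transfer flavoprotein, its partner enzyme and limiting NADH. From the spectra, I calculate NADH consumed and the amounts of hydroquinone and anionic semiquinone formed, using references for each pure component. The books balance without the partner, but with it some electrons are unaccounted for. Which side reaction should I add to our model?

Most people would first add an oxygen leak and adjust it until the balance closes. That could invent a reaction for electrons that are still on the flavin. A bound partner can raise semiquinone yield yet depress its absorbance, so pure-component fitting misses radicals, each holding one electron. At a difference coefficient of 6 mM⁻¹ cm⁻¹, a 0.06 loss over 1 cm conceals 10 μM.

Start by recounting with electron paramagnetic resonance (EPR). Freeze time-matched endpoints with and without partner, along with unreacted protein. Measure these and standards of known spin concentration identically, below saturation, and use the double integrals. Expect anionic semiquinone to be about 13–15 G wide, and exclude much narrower signals.

Next, isolate the optical contribution, since it is established for only one protein pair. Generate semiquinone with dithionite under anaerobic conditions, stopping at the 377 nm maximum. Introduce partner at your working concentration and see whether absorbance falls below the dilution-corrected sum of the two spectra. Verify that spins persist and the partner remains unreduced.

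Rebuild the balance with the EPR yields, and pursue side reactions only if a deficit remains.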